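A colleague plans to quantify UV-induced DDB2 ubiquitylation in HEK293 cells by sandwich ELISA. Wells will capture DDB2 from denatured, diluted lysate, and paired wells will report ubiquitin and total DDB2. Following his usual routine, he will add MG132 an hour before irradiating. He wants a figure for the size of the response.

The preincubation puts that figure at risk. MG132 given beforehand suppresses DDB2 ubiquitylation in irradiated human cells, and a plate reader will register the shortfall just as a blot would. As outcomes vary from lab to lab, his first plate should compare vehicle-treated and MG132-treated cultures, both irradiated and unirradiated. He should subtract blanks, take the ubiquitin-to-DDB2 ratio and normalize it to unirradiated vehicle. If the UV response is maintained or improved, his routine can stand. If it is reduced, he should drop the preincubation.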